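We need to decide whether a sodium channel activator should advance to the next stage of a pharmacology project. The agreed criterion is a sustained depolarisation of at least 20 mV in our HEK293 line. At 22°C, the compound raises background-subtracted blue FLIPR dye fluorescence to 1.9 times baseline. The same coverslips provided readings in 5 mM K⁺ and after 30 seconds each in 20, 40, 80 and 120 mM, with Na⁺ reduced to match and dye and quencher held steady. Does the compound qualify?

The decision depends on the dye's sensitivity, which we can derive from how the signal forms.

First, the charged dye redistributes according to voltage. Treating this as a Boltzmann equilibrium with apparent charge z gives

ln(F/F0) = −z × ΔV/VT,

where F0 is baseline fluorescence and VT is 25.4 mV at 22°C, scaling with absolute temperature.

Second, if K⁺ dominates the potential and internal K⁺ stays constant, the Nernst equation gives

ΔV = VT × ln(K/5) + c.

The offset c appears because cells at baseline usually sit away from the K⁺ equilibrium potential.

Third, substitution yields

ln(F/F0) = −z × ln(K/5) + constant.

Thus, for each preparation, fit a line with an intercept to the steps above 10 mM and check for curvature. Its slope is −z.

Fourth, invert the first equation for the compound:

ΔV = (25.4 mV/|z|) × ln(1.9) ≈ 16.3 mV/|z|.

Finally, test the assumption behind the voltage axis. Fluorescence fixes only the product of sensitivity and voltage span, so

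fitted |z| = true |z| × (true span/assumed span).

Since the true z is near −0.7, the fitted value can expose a wrong span.

A magnitude of 0.6–0.7 gives about 23–27 mV. The compound then qualifies, even allowing for the roughly 10% error achievable in K⁺-dominated cells.

A magnitude of 1 or more suggests that the assumed span is too narrow. Goldman-Hodgkin-Katz calculations with overstated Na⁺ or Cl⁻ permeabilities do this. A value of 1.2 would give about 14 mV and could wrongly eliminate the compound.

A magnitude well below 0.6 may mean that the cells moved less than Nernst predicts, which happens even in HEK lines. A value of 0.3 would give 54 mV, potentially more than double the truth. Verify such a calibration electrically before deciding.

The reference charge has little direct validation, so resolve borderline decisions by recording fluorescence under perforated-patch voltage clamp.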